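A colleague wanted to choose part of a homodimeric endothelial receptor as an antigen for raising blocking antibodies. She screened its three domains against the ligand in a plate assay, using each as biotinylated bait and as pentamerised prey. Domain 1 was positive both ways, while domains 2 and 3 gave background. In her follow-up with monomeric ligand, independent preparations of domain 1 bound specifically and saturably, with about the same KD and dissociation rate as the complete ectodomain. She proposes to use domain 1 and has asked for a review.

Her choice is sound. The worry with such screens is that the binding domain of a dimeric receptor can score negative once isolated. When the receptor's binding is left unexplained, the negative fragments therefore need testing by surface plasmon resonance before anyone builds dimers or proposes a composite site.

Here domain 1 reproduces the affinity and dissociation rate of the complete ectodomain, so the main site has been found. She should proceed with that antigen and describe domains 2 and 3 as showing no detectable binding in the plate assay.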